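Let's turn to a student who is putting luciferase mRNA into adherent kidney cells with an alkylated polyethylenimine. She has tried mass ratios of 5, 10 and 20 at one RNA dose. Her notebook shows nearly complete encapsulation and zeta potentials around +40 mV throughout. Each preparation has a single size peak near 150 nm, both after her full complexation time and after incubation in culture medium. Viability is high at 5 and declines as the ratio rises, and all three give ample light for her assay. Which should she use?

She should use ratio 5. You may hesitate, because with these greasy polycations the lowest ratio is sometimes the harshest. That happens when there is enough polymer to bind the RNA but too little to keep the particles apart. They form micron-sized clumps, which probably fall onto the cells and overdose them. Neither good encapsulation nor a high positive charge would exclude that.

But look at her diameters. They are about 150 nanometers at every ratio, including the lowest, and she measured them at the right time and in the medium the cells actually see. Her particles are dispersed. She has no reason to remake them in acidic buffer, because there is no aggregation to reverse.

So we read the experiment in the ordinary way. Once the RNA is bound, additional polymer largely remains free, and free polycation damages membranes. That fits her decline in viability. She takes the lowest tested ratio that binds the RNA and gives enough signal, confirms it in an independent repeat with her usual controls, and gets on with her assay.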